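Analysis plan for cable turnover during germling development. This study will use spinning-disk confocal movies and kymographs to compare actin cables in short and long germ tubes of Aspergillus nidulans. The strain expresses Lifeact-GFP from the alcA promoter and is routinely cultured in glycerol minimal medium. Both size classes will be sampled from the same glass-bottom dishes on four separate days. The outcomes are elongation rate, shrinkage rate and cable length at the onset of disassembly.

Culture condition. Only movies acquired at low Lifeact expression will enter the analysis. Routine glycerol medium is unsuitable because derepressed alcA produces enough Lifeact to slow elongation about sixfold and roughly triple cable length. This happens within the cell, so confocal optics cannot remove it. Germlings will instead be grown overnight at 28°C and imaged in minimal medium with 2% threonine plus 0.01% glucose. This combination of inducer and repressor lowers expression relative to glycerol and largely preserves turnover.

Calibration. Before collecting data, we will test 0.005%, 0.01% and 0.02% glucose in the study dishes and adopt the dimmest condition that yields readable kymographs. Glucose will never be omitted, since threonine alone distorts tips, nor raised to 0.1%, where little signal remains. Inoculum, volume and incubation time will then be fixed, because glucose consumption may alter expression.

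Measurement. Each tip will be recorded for 30–60 s at intervals of 100–200 ms. Kymographs will be drawn along cables that stay within the optical section. Rate will be calculated as change in length divided by elapsed time, with growing and shrinking segments handled separately. Length will be read immediately before disassembly.

Acceptance. Calibration cultures should show normal tips, cables of about 2–5 µm and rates near 0.4–0.6 µm/s. Extensive meshes or rates around 0.1 µm/s will prompt a small increase in glucose before the condition is finalized.

Comparison. Values will be averaged per germling, and size classes will be compared within each day.

Validation. The medium has limited support, all from wide-field imaging, and cables may remain somewhat long and slow. We will therefore repeat the comparison in a separate alcA-driven GFP-tropomyosin strain on 2% glycerol, the appropriate medium for that marker. A doubly labeled strain will not be used, because Lifeact would stabilize the cables reported by both labels.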